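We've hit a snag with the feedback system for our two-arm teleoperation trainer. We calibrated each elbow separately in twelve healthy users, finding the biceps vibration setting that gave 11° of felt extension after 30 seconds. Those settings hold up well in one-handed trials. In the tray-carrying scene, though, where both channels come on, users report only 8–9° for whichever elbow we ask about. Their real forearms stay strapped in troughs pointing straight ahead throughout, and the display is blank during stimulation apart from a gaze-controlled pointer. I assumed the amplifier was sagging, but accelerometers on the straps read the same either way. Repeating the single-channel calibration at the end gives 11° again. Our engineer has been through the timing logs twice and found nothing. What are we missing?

You're probably missing an interaction in the users' nervous systems. With the forearms parallel in front of the body, the brain seems to judge each elbow partly from the difference between the two arms' spindle signals. Vibrating both biceps narrows that difference and can cut the illusion by roughly a fifth, which fits your shortfall. Your checks make amplifier sag, timing and lasting adaptation unlikely, so I'd stop searching the hardware.

The practical fix is to calibrate with both channels on, in the tray posture, and store separate one-handed and two-handed settings for each user. Keep frequency fixed, try three or four amplitudes with about five randomised repeats each, and interpolate to 11° at 30 seconds. Raise both channels together, then trim and recheck each side, since changing one may shift the other. Use the same brief flexor contraction before each trial and about a minute's rest afterwards, or longer if the baseline hasn't recovered.

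To confirm the cause, compare single and dual vibration with the troughs parallel, then with the unjudged forearm rotated about 90° outwards, keeping its elevation and elbow angle unchanged and taking a fresh no-vibration baseline. I'd expect the shortfall to largely disappear, but check both elbows. If it does, and the trainer can tolerate that posture, you may be able to keep your existing settings, though it will feel less like carrying a tray.

The other candidate is divided attention. Move the second vibrator to a bony spot at the wrist, where it buzzes without creating an elbow illusion. If that produces the same drop, cue the elbow of interest before stimulation to see whether it recovers, and do your final calibration under the attentional demands of the real task.

The illusion saturates, so more amplitude may not recover 11° in everyone. In that case, use about 8° as full scale and turn the one-handed settings down to match. Ramp between settings when the second channel joins, to avoid an abrupt change in the first arm.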